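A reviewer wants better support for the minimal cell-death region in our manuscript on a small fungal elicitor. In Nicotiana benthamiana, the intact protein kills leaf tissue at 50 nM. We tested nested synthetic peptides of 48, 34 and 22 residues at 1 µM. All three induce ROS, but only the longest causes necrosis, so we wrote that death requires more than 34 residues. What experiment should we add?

Add a fusion series, because your minimum may be too long. Short segments that give only ROS as free peptides can still kill with a carrier attached.

Express all three behind His-tagged maltose-binding protein (MBP), purify them uncleaved, and verify their masses. Compare them at 1 µM with MBP alone and the full-length fusion on the same leaves, in three independent experiments. If the shorter fusions kill, withdraw the length claim and continue truncating in that format. Report the peptide minimum for ROS and the fusion minimum for death separately, each with its dose.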